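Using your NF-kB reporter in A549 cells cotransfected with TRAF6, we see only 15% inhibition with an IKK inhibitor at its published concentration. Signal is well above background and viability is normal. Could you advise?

The likeliest cause is that luciferase accumulated before the inhibitor was added, since TRAF6 starts signaling as soon as it is expressed. We suggest checking the following, in order:

- Add the inhibitor 4 to 6 hours after transfection and read about 16 hours later.
- Titrate TRAF6 down to 1 to 20 ng per well in a 96-well plate, keeping total DNA constant, because a saturated response masks inhibition.
- Test 0.1 to 10 times the published concentration from a fresh stock, with matched DMSO and viability checks, as potency varies between systems.

Alongside, pretreat reporter-only cells with inhibitor for an hour, then give 10 ng/ml TNF-alpha for 5 hours. Strong inhibition there points to timing or TRAF6 dose. If it stays weak, try another IKK inhibitor, such as TPCA-1.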